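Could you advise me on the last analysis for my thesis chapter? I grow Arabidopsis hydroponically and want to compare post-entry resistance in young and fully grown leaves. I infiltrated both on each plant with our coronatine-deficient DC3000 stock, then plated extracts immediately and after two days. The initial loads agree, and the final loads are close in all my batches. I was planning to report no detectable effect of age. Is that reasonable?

Final loads reflect both the leaf's defenses and the bacterium's ability to disable them. Wild-type DC3000 can therefore make unequal leaves look equal, probably by using coronatine to suppress salicylic acid responses. Your stock makes no coronatine, so go ahead with your plan.

Model log₁₀ CFU/cm² against age, allowing for batch and shared plants. Report the age difference with its confidence interval, which shows how large an effect you could have missed, and state the strain. Labs disagree about leaf-age effects, so verify that the estimate holds across your batches.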